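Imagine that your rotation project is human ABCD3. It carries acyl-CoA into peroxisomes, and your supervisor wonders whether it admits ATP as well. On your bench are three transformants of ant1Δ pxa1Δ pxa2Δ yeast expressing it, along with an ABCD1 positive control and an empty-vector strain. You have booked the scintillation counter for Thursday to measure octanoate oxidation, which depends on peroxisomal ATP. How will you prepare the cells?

Custom says to grow them on oleate, but that invites a false negative. Yeast turn oleate into oleoyl-CoA, a good ABCD3 substrate that seems to crowd out ATP. Your ABCD1 control won't warn you, because it prefers longer chains and works anyway.

So grow every strain overnight on 2% ethanol, with no added fatty acid or Tween 80. The cells will still oxidize enough octanoate for you to compare ABCD3 with empty vector. Competition hasn't been shown with purified protein, so add oleate to a spare set of flasks and see whether ABCD3's advantage shrinks.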